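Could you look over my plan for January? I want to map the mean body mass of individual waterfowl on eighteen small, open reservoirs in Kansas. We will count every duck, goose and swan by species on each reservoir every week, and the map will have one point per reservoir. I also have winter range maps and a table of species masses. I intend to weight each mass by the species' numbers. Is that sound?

Yes, it is. Weighting becomes doubtful when you map winter bird traits in uncounted places and substitute rough figures, such as continental population divided by range area. In that setting, treating species equally usually comes closer to what observers find. You will have detailed counts at every point on your map, so your weights describe the very birds you want to average.

For each reservoir and visit, multiply each species' count by its mass, add the products and divide by the total count. Record numbers without rounding them, and use the same viewing positions and routine each week. Watch diving flocks long enough to include birds that are underwater. A visit with no birds has no mean, so don't enter it as zero.

For a single January value, add the mass totals across visits and divide by the summed counts. That gives the mean mass per bird recorded, and the weekly values will show how much it fluctuates.

You can leave the range maps aside and go ahead with your count-weighted means.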